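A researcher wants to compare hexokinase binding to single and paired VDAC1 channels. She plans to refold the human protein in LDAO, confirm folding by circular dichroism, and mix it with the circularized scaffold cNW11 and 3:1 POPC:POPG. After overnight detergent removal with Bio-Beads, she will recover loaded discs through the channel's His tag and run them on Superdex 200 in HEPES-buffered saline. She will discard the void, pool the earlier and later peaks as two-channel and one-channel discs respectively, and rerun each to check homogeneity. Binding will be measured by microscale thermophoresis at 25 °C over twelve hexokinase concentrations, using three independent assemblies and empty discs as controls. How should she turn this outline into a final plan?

The comparison depends on the two pools differing in channel number, yet that number is inferred only from elution position. A circularized scaffold largely fixes the disc's diameter, and VDAC1 sits almost entirely within the bilayer. A second barrel therefore replaces lipid while adding little hydrodynamic size. Discs with one and two channels could well coelute, with the earlier peak containing stuck-together discs or larger particles made from scaffold dimers. Rerunning a peak would show that its size is stable, and three assemblies could reproduce the same mistaken assignment.

Lipid replacement matters for the control as well. Empty discs expose the most POPC and POPG, and each barrel removes perhaps a sixth of that surface. Because hexokinase I and II have membrane-binding N-termini, empty discs are an imperfect blank for subtraction. They should still reveal whether lipid alone binds appreciably, so they remain adequate when read as a separate curve. A misassigned early peak is more dangerous, since its extra membrane could strengthen binding and pass for an effect of pairing.

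Other concerns carry less weight. Circular dichroism addresses gross misfolding, while Bio-Beads followed by affinity purification and two sizing runs should leave little LDAO. Two channels may face opposite ways or never touch, which limits the eventual claim to channels sharing a disc but does not prevent the measurement.

The final plan should keep the assembly and thermophoresis as outlined, but make pooling conditional on measured occupancy. On the first assembly, fractions across both peaks should be examined by negative-stain electron microscopy, counting pores per disc in several hundred particles. A bulk channel-to-scaffold ratio would be less decisive because it averages over mixtures. Only fractions clearly enriched for one or two pores in separate discs of similar diameter should be titrated. If none qualify, the preparation cannot support the comparison, and the hexokinase should be saved.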